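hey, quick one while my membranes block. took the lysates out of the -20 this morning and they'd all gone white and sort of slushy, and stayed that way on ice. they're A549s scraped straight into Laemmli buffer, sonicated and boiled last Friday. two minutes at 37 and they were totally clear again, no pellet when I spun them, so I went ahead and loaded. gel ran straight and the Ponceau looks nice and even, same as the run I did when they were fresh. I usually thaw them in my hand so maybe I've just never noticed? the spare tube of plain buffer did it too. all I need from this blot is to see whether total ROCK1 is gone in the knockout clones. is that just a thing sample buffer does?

Yes, that's just the SDS coming out of solution in the cold. Laemmli buffer has enough of it to turn white at ice temperature, and it dissolves again as soon as you warm it. Your plain buffer doing the same shows it's nothing to do with the lysates, and thawing in your hand would normally have cleared it before you noticed.

With clear samples, no pellet and a Ponceau that matches the fresh run, there's no reason to think you've lost anything, so carry on with the primary. ROCK1 runs at about 160 kDa, and a good band in the parental lane with nothing in the clones will give you your answer.

Next time, warm them until clear, give them a quick vortex and spin, and leave them on the bench while you load, since they'll only cloud up again on ice.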